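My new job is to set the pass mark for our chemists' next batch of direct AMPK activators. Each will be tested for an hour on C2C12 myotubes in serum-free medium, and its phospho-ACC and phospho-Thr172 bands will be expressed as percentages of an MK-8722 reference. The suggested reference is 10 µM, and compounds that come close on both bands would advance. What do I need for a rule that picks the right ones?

Above all, I need a reference that represents direct activation. In this assay, 10 µM MK-8722 cuts respiration and mitochondrial ATP output even though the monolayer stays intact. Some of its Thr172 signal probably comes from the resulting AMP. Asking compounds to match it could reward those that impair mitochondria and reject the clean ones.

At 1 µM, respiration is unaffected, making that the reference to try first. To find out whether it is strong enough here, I will run 0.1, 0.3, 1, 2.5 and 10 µM beside vehicle, all in the same amount of DMSO. I want the earliest point on the phospho-ACC plateau, ahead of any Thr172 increase. If the two curves overlap, I will check oxygen consumption there. A drop means a lower dose or another reference compound, while a normal rate lets me keep it provisionally.

The pass mark will rest on phospho-ACC relative to that reference. A big Thr172 band will earn a compound a respiration test, and it will advance only if it gives strong phospho-ACC at a dose without signs of stress.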